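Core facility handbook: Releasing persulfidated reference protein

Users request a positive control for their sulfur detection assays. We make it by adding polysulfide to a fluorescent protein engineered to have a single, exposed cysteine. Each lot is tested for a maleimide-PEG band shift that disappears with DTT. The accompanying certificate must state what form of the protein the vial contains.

1. Withdraw three samples per lot. Keep one free of label, add 1–5 mM maleimide-PEG to the others, and follow with excess DTT in one of those. Only the first represents the material we ship.
2. Resolve all three on one non-reducing SDS gel, skipping the boiling step to protect fragile linkages.
3. Quantify the label-free lane first, expressing dimer as a share of dimer plus monomer. Labeling can open sulfur crosslinks, so a lot consisting solely of covalent dimer could pass the shift test.
4. Hold any lot whose dimer turns into PEGylated monomer, as it probably contains sulfur bridges. This behavior is documented for very few proteins, so judge ours from these lanes. A disulfide standard cannot reveal it, because disulfides survive the label.
5. Check intact mass with and without iodoacetamide, including the dimer region. A trapped persulfide adds 89 Da, comprising 32 for sulfur and 57 for alkylation.
6. Certify persulfidated monomer only when the label-free lane, reversible shift and mass agree, because MALDI alone can also make dimers look monomeric.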